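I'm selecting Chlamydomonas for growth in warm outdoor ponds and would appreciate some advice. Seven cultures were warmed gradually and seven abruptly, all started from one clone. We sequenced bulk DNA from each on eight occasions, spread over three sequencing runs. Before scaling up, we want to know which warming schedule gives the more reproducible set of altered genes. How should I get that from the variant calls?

Each sequencing sample captures a mixture of established mutations, lineages about to vanish and a few calling errors. Established mutations turn up repeatedly, whereas the other kinds tend to contribute new names each time. A list merged across eight occasions therefore accumulates genes that were seen once, in one culture.

Those genes depress the standard overlap score, Jaccard's J, which is the number of genes two cultures share divided by the number found in either. Suppose eight of twenty are shared, giving 0.40. Add six private, fleeting genes to each culture and you have 8/32, or 0.25, with no change in lasting evolution. Unequal numbers of such genes could decide which schedule wins. Correcting for random overlap hardly matters in so large a genome, and an abundance cutoff retains anything that briefly rises above it.

I would proceed like this.

First, clear out variants present in the founder, synonymous changes and low-frequency calls. For every remaining mutation, count the occasions on which its culture showed it. Only then move to genes, so that different one-time mutations cannot vouch for each other.

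Next, prepare two lists per culture, one using everything and one using mutations observed twice or more, fixed or not. Check whether the number of genes lost follows schedule, coverage or sequencing run.

Then calculate the gap between schedules in mean within-schedule J for both lists. Test each by reassigning cultures to schedules at random, because every culture contributes to several pairs.

Finally, report both gaps and judge lasting reproducibility by the filtered one. Transients are probably responsible if the gap nearly disappears and the lower-scoring schedule had more transient-only genes. A surviving gap needs some further explanation.

See whether reinstating abundant mutations new to the eighth sample alters your choice, as they could not have been seen again. Long sampling intervals can also hide real adaptation, and repeated detection does not prove a mutation helps with heat.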